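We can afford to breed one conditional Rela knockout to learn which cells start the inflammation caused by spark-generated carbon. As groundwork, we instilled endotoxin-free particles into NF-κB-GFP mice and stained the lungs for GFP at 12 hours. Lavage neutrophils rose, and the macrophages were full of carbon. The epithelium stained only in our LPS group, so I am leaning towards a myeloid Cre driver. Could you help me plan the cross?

The usual approach is to drop unstained cell types from the list of knockout candidates, but that could cost you a year on the wrong cross. After a mild sterile stimulus, anti-GFP staining can be blank in every cell type of an inflamed lung, probably because activation is too weak to detect. Your LPS group shows only that strong activation is visible. Carbon inside macrophages shows only uptake.

Choose the driver by qPCR of purified cells, using wild-type mice.

1. Find the peak with whole-lung qPCR, lavage chemokines and neutrophil counts, starting at 12 hours. Add macrophage collections at 3 and 6 hours.
2. Set up carbon, time-matched vehicle and LPS groups, each with at least four independent preparations. A pool counts once.
3. Lavage, perfuse and digest with dispase. Separate off CD45-positive cells, deplete fibroblasts, and verify type II cells by pro-surfactant protein C staining.
4. Sort the lavage macrophages, since stray neutrophils contribute Tnf and Il1b.
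5. Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Ct of Actb and Hprt from each target Ct to get ΔCt, then subtract the same population's vehicle ΔCt to get ΔΔCt. Report abundance as 2^(−ΔCt) and induction as 2^(−ΔΔCt).
6. Shortlist any population in which several targets rise reproducibly, whatever its staining showed. Check those genes against the lavage chemokines.

Type II cells are strong candidates with carbon. If they respond, confirm NF-κB DNA binding in that fraction and then choose a type II driver. If no fraction accounts for the whole-lung signal, postpone breeding, because the responders may have been lost during isolation, as most type I cells are. The knockout can then test whether the responding cells actually initiate neutrophil recruitment.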